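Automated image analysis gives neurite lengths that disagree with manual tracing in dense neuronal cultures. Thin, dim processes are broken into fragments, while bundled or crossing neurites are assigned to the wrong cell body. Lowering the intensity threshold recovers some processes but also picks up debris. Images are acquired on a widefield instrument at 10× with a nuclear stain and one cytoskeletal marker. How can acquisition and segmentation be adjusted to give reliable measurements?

The most reliable change is to measure total neurite length per field and divide by the number of neurons. In a dense culture with one marker, the image often does not contain enough information to assign bundled or crossing neurites to a cell, even by hand. The fragmentation, however, is fixable.

Start with acquisition. Use a 20× objective with a numerical aperture around 0.75, no binning and thin-bottomed imaging plates, since aperture matters most for dim processes. Focus on the neurites, or project three to five planes about 1 µm apart. Expose for the thin processes, and take a second, shorter exposure if the cell bodies saturate. Keep settings constant and apply flat-field correction.

For segmentation, subtract background and apply a ridge filter, such as Tubeness in Fiji or neurite enhancement in CellProfiler, at scales of one to three pixels. This favours lines over round debris. Then use hysteresis thresholding, which retains dim pixels only when they connect to bright ones, starting with the low threshold at about half the high one. Bridge gaps of two or three pixels, remove small round objects, mask the cell bodies and skeletonise, pruning spurs under about 5 µm. Count only healthy nuclei within marker-positive cell bodies. If debris still gets through, train an ilastik pixel classifier on neurites, debris and background.

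Try this on your existing images first. If you can see a process that the software misses, segmentation needs work, and if you cannot follow it yourself, improve the staining or optics. Validate against about ten blindly traced regions spanning your conditions and densities, checking that the error does not vary with treatment. Then lock the settings and treat wells, rather than fields, as the unit of measurement.

Bundles will still be counted as single processes, so compare cultures at similar density. If you need per-cell length or branching, label about 1 to 5% of neurons with GFP and trace those in SNT using stitched fields.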